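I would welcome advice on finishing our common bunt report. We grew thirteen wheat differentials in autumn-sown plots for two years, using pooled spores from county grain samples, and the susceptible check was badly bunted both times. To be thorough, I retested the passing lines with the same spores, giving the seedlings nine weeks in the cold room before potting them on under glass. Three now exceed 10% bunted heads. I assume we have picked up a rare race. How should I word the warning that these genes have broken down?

Your data do not yet support that warning. A pool can conceal a rare race, but your retest also changed the growing conditions. Extended steady cold followed by life under glass can push a field-resistant line past 10% with no change in the fungus. Checks at either extreme may scarcely react, so they offer little reassurance.

For now, write: "Effective against this inoculum in the field; greenhouse failure unconfirmed; possibly environment-sensitive." Keep the three genes in use alongside other effective ones.

To pursue your suspicion, return to the plots. Apply about 0.75 g of spores per 100 g of seed, include resistant and susceptible checks, and sow when autumn soil is at 5–10 °C. Use two or more randomized blocks, around 140 plants per plot, and two seasons. Score the percentage of heads with any bunted spikelet, trusting passes only if the susceptible check reaches about 50%. Announce a breakdown only when field scores repeatedly top 10%.

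The role of cold itself is unproven, but watch these genes more closely wherever seedlings face similarly prolonged chilling.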